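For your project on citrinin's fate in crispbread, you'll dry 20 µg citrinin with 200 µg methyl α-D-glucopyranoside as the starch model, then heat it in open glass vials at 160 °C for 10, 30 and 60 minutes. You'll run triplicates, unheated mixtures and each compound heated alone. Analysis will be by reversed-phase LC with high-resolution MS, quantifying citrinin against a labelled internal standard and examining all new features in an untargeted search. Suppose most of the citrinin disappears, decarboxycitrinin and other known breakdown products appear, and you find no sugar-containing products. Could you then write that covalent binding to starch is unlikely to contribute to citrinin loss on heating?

I have about 0.08 µmol of citrinin and 1 µmol of glucoside, a thirteenfold excess, so there is no shortage of hydroxyl groups on paper. The labelled standard makes the citrinin loss credible, and the controls let me assign products to heating. A conjugate carrying the citrinin skeleton should be retained on reversed phase and would probably ionise, so I doubt I would miss an abundant, stable one. Still, finding breakdown products doesn't close the mass balance without their response factors.

To carry the negative result over to starch, I need citrinin to have had as good a chance to react in my vial as in crispbread. Did the two compounds actually meet? Methyl α-D-glucopyranoside crystallises readily and, as I recall, melts at around 168 °C, above my oven temperature. Drying could therefore leave separate crystals of sugar and citrinin, with most hydroxyls buried in a lattice. The mixture might melt a little lower, but I can't count on that, and the open vial quickly loses any water that would provide mobility. Citrinin would then decompose essentially alone, giving exactly the products I see.

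In dough, citrinin is dispersed through wet starch that at least partly gelatinises and then dries into an amorphous matrix. It is held against hydroxyl groups while heat and water removal favour condensation, for example through its carboxyl group. Binding could thus compete with decarboxylation in the bread and be absent from my vial. Triplicates and longer heating would reproduce the same limitation. Even if I have the melting point slightly wrong, my model skips this whole wet stage.

The risk of a false negative is too large for me to write that binding is unlikely. I would report only that no conjugates were detected in the dry model, then heat citrinin in gelatinised starch at dough moisture and search for conjugates after enzymatic digestion, since polymer-bound material would escape ordinary extraction.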